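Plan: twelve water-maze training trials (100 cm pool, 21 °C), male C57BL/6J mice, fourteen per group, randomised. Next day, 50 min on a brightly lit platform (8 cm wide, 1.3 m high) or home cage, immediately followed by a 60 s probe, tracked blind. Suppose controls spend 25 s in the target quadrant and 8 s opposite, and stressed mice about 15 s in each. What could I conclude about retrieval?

Let's start from chance, which is 15 s per quadrant. Our controls clearly prefer the target, while the stressed mice show no preference. We randomised and applied stress a day after training, so learning should be comparable.

Could standing on the platform tire them? An 8 cm perch supports a mouse with little effort, and we are measuring where it swims. A slower mouse that remembered would still favour the target. To erase that preference, we would need substantial floating or failure to get across a 100 cm pool, which is unlikely and would be obvious in the tracks.

What else does the treatment do? Bright light could leave the eyes less sensitive to the cues, but these mice are pigmented, and cone vision readjusts quickly in a normally lit room. The mice stay dry on the perch, and both groups then meet the same 21 °C water, so differential chilling is also a poor explanation.

We can conclude that acute stress just before testing impaired retrieval of the spatial memory, with performance falling to chance on this probe. We can report swim speed and wall-hugging from the existing tracks in support. The result does not show that the memory was erased, or identify the pathway responsible.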